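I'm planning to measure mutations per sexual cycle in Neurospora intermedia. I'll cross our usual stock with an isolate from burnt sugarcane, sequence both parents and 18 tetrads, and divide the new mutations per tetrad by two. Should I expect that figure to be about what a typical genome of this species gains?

Two genomes in one cross can mutate at very different rates. In Neurospora crassa, FGSC2225 shows little repeat-induced point mutation (RIP) even with a proficient partner, so averaging gives roughly half that partner's rate. In your species, treat this as a risk to check.

Assign each mutation to its parent and look for clustered C-to-T or G-to-A changes in well-covered repeats. If both parents show plenty, average them. If one shows almost none across many tetrads, report it separately and give the other's mutations per tetrad without halving.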